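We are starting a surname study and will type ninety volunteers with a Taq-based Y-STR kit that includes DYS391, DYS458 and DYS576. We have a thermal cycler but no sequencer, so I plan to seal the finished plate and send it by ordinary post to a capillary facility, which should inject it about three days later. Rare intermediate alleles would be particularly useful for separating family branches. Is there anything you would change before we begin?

Those three warm days in the post stand out, because the polymerase will still be active. After normal A-tailing, Taq can append one more base, and in that time the longer product can replace the correct one. You could receive a tidy peak that looks just like a rare intermediate allele. Cold packs only slow the reaction.

The essential change is to quench as the plate leaves the cycler. Add EDTA to about 3 mM, since 1 mM leaves magnesium available. Alternatively, add three volumes of formamide, or freeze at −20°C and ship frozen.

Don't increase Taq or final extension beyond what clears the untailed peak, as both favor the extra addition.

Your three named loci can be vulnerable, but this depends on the kit, and evidence is sparse. Ask the facility to amplify a control, inject it immediately, and rerun quenched and untreated portions after three days on the bench. With N as the fresh allele, peak heights give conversion as H(N+1)/[H(N) + H(N+1)]. Confirm any apparent one-base variant by fresh amplification.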